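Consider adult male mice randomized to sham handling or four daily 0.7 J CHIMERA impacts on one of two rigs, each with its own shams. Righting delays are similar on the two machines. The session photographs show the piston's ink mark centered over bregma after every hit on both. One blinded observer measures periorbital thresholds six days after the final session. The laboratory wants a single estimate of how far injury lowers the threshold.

Take the sham mean minus the injured mean within each rig, then pool the two differences in the usual way. The justification follows from how each reading arises:

threshold = rig baseline − injury effect at the struck site + animal variation.

Shams have no injury term, so subtraction cancels the baseline and leaves an estimate, d, of the effect at that site.

Pooling would mislead if one machine struck bregma and the other several millimeters forward. Forward hits can leave thresholds near sham despite equal righting delays, and the average would then describe neither site. Here the photographs put every hit over bregma, at the same energy and count, so both differences can reasonably estimate one effect.

Because animals are independent, the variances of the group means add. For each rig, with standard deviations s and group sizes n,

v = s²(sham)/n(sham) + s²(injured)/n(injured).

Weighting by w = 1/v minimizes the variance of the combination, giving

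D = (w₁d₁ + w₂d₂)/(w₁ + w₂), with SE = 1/√(w₁ + w₂).

Report both differences and D ± 2 SE as an approximate 95% interval, using a t multiplier for small groups. No placement adjustment is needed.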